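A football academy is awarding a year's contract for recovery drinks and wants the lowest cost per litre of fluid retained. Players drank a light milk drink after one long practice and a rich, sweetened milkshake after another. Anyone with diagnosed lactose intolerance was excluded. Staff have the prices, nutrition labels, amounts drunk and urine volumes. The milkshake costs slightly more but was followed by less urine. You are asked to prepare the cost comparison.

Question 1. Why can't you simply divide price by intake minus urine?

Answer. That denominator includes water lost in faeces. After strenuous exercise, a rich milkshake may be incompletely absorbed despite the screening, and the leftover carbohydrate holds water in the bowel. Its apparent value for money may therefore be inflated more than the light drink's.

Question 2. How do you obtain the right denominator?

Answer. Retest both products, weighing faeces separately from urine for at least four hours and asking about later diarrhoea. From water consumed (drink mass less solids, plus other water), subtract urine, sweat, respiratory losses and faecal mass × 0.75. Repeat with 0.90. Compare within players, counting no bowel movement as zero, then divide price by litres retained. If the cheaper option changes between fractions, report the choice as unresolved.

Question 3. Could a few players change the award?

Answer. Yes. Suppose one player in four passed an extra 500 g. That averages roughly 100 ml of water per player, enough to reverse any smaller urine advantage. Evidence on how often this happens is limited, so the academy must measure it.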